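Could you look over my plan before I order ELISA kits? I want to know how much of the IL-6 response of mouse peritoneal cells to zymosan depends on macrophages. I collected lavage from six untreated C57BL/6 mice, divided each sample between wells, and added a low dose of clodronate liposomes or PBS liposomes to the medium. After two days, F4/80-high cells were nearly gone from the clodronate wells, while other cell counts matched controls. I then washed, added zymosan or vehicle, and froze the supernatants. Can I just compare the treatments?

Yes, use the ordinary paired comparison. Attribution gets difficult when these liposomes are injected into a living mouse, where even a small intraperitoneal dose reaches the liver, kills Kupffer cells and leaves replacements that disguise the loss. Your cells were already in wells when they met the drug, so no other organ was exposed or could contribute IL-6.

Run the ELISA, subtract each vehicle value from its zymosan value, and compare clodronate with PBS liposomes within each donor, giving six pairs. Report the difference and its confidence interval as the macrophage-dependent response of these cultures.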